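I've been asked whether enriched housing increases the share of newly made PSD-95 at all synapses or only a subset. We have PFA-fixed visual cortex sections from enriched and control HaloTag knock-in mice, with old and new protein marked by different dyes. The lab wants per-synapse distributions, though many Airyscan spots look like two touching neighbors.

Both dyes hang on protein alone, so softening for expansion could drain signal and distort my distributions. I'll separate those neighbors by expanding intact sections.

My sequence is acryloyl-X (0.033 mg/ml, an hour), monomer on ice (half an hour), 37°C (an hour), and three hourly baths of pure water, which should yield only twofold. The monomer needs 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of TEMED and APS, in PBS.

Experience elsewhere is mixed, so I'll examine one section for damage, scale and dye loss. Comparing groups comes after calibrating both dyes.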